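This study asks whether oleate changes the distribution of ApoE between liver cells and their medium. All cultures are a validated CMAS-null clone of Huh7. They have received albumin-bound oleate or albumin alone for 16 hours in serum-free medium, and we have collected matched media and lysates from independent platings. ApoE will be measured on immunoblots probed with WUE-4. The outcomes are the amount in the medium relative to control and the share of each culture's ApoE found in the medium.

**Choice of measurement.** We will use ordinary densitometry. WUE-4 gives misleading comparisons when samples differ in ApoE sialylation, as medium and lysate or treated and control cultures can, because it detects sialylated forms poorly. Such samples need paired neuraminidase and mock digests. These cells, however, lack CMAS, which makes the activated sialic acid that sialyltransferases require. Their ApoE is unsialylated in both compartments and under both conditions, and no serum is present to supply ApoE from elsewhere. Digestion would have nothing to remove from it.

**Procedure.**

1. Record the total volume of each medium and lysate, and measure total cell protein. If medium needs concentrating, use a 10 kDa filter and check recovery.
2. Blot a dilution series of each sample type to select loads and exposures within the linear range.
3. Run all samples from one plating on the same gel, include unconditioned medium as a blank, and verify even transfer.
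4. Subtract local background and sum the ApoE bands in each lane.
5. Divide each signal by the fraction of the original sample loaded. This gives the whole-culture values M for medium and C for cells.
6. Normalize M to total cell protein, then divide the oleate value by its matched control.
7. Calculate the share in the medium as M / (M + C).
8. Treat each independent plating as one replicate. Report the geometric mean of the treatment ratios and the mean paired difference in share, each with a 95% confidence interval.

**Interpretation.** A difference in signal will be read as a difference in ApoE amount. Because the medium holds whatever was released and escaped reuptake and degradation, we will describe the result as net accumulation over 16 hours.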